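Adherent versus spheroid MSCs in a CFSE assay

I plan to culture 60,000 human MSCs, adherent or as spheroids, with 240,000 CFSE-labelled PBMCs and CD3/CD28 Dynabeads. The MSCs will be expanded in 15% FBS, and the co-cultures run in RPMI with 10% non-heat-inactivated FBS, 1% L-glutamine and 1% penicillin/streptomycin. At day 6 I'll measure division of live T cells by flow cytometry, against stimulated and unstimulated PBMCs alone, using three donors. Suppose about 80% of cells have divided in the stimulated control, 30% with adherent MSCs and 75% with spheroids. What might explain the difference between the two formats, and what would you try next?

Your adherent MSCs would be cutting the divided fraction by 50 percentage points, against only five for spheroids. Aggregation buries most MSCs, limiting their exposure to T cells and licensing cytokines, and it changes their phenotype. Human MSCs rely heavily on interferon-gamma-induced IDO, so lower total IDO activity could explain this even if the spheroids make plenty of PGE2.

Could complement in the unheated serum be responsible? It would have to disable spheroids selectively, yet FBS has weak complement activity, both formats share the medium, and the more exposed monolayer still suppresses. The control T cells also divide well, so I would set that aside. Cell death inside spheroids is more plausible, but it would have to remove most of the effective dose, which is unlikely unless they are large.

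I would read this as a real loss of suppression on aggregation, most likely through reduced IDO activity. Next, measure kynurenine and tryptophan in the supernatants, check viable MSC numbers, and test whether an IDO inhibitor removes adherent suppression. Then try smaller spheroids, dissociated and replated spheroids, and interferon-gamma prelicensing to see which restores activity.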